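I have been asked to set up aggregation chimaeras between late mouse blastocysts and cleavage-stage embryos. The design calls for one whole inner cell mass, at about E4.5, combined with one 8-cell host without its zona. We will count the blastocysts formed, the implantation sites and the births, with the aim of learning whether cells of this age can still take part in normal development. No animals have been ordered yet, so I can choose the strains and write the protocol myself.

Strain choice comes first, because I must be able to see the primitive endoderm in living donors. I need something like Pdgfra-H2B-GFP, preferably with hosts of another colour. A ubiquitous label would not distinguish the faces, and orienting by shape alone is untested.

The rule for my protocol is endoderm against the host, epiblast away. Exposed endoderm remains on the surface where trophectoderm should form. Possibly trophectoderm cannot spread over another polarised epithelium, although that is unproven. Wrongly facing pairs still cavitate and implant, so my first two counts could look healthy while births collapse.

After immunosurgery, I will orient each donor under fluorescence in M2 containing 300 µg/ml phytohaemagglutinin, and only then let it touch the host. I will rinse, move the pair to KSOM under oil, and recheck it. Oviduct transfer follows about a day later.

The evidence comes from E3.5 donors cultured for a day, so I will use those. A 48-hour pilot should show unbroken CDX2-positive trophectoderm and no reporter outside. Without a reporter, E3.5 donors would avoid orienting, but would answer a different question.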